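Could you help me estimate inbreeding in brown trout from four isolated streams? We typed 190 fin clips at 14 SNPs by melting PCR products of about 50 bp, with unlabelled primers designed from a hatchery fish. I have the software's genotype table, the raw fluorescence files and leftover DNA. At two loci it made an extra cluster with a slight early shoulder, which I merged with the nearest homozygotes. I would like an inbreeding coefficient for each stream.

Undo that merge first, because those fish may be heterozygotes. A wild chromosome that mismatches a primer, even at its 5' end, can start amplifying late. The curve then drifts toward the homozygote of the well-matched allele. Since F = 1 - Ho/He compares observed with expected heterozygosity, missed heterozygotes can masquerade as inbreeding.

1. Review normalised and derivative curves at all 14 loci for multiple heterozygote shapes. Rerun odd fish, leaving persistent cases uncalled.
2. At suspect loci, use outside primers to sequence about 500 bp around the SNP in an odd fish, a clear heterozygote and a homozygote. Evidence for the 5' effect is limited, so let these reads establish the genotypes.
3. Wherever either primer site varies, replace the assay and retype everyone. Merely deleting odd fish would selectively remove heterozygotes.
4. Confirm retained assays in each stream with replicates and sequences from every curve group, including homozygotes, where complete dropout would hide.

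Then calculate F for each stream, checking that no single locus drives it.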